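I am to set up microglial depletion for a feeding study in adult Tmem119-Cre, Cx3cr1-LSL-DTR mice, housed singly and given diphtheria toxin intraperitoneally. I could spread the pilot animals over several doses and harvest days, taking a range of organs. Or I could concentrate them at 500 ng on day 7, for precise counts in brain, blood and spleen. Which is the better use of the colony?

What am I assuming? That a marker combination which identifies a cell in one organ identifies it everywhere. But unrelated populations can satisfy the same rule in places where it was never tested. I remember that the surface markers used to recognise dendritic cells also capture certain macrophages in mouse colon, whose properties then get ascribed to dendritic cells.

My rule is Tmem119 plus Cx3cr1, and injection applies it across the animal. Lung interstitial macrophages actively express both. The concentrated pilot would never see them, and I would go on to assign any change in feeding to microglia alone, without grounds.

Nor can I assume that the intended cells respond first. In this cross, the lung population goes at 50 ng, against the 500 ng shown to reduce microglia. The blood-brain barrier may explain that, though the reason is unsettled.

I'll take the first design, choosing organs by where both genes are expressed and making sure of lung. Doses will be 0, 50, 150 and 500 ng, with treated receptor-negative littermates. I'll harvest on days 1, 3 and 7, since the last alone would miss a transient loss, and count interstitial macrophages apart from alveolar ones. If no dose is selective for microglia, the feeding study gets a low-dose group, verified to have depleted lung cells and intact microglia throughout the measurements.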